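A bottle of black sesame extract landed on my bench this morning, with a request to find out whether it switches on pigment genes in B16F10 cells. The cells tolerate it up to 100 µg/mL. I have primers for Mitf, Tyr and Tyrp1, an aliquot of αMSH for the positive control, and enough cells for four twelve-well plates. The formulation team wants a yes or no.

Most people would start with extract versus vehicle and trust a negative if the control worked. But my cultures lack keratinocyte signals, so sesame could amplify αMSH and still leave all three genes flat. I will therefore test each dose with and without the highest αMSH concentration that does nothing alone, titrating around 0.2 nM to find it. At 72 hours, I will compare the combination with that low dose by itself. A rise seen only there means potentiation. Nobody knows how common that is, so I will check before answering no.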